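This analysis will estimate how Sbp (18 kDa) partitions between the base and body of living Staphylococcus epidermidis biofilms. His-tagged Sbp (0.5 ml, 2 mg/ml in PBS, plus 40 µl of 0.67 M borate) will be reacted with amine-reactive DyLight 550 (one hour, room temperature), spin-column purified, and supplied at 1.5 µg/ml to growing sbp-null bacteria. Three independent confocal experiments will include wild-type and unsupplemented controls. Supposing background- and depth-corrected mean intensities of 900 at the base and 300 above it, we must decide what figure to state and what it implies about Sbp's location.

Let's start with what we are imaging, which is labelled Sbp supplied to cells that make none of their own. The borate raises the pH so that the dye reacts with lysines and the amino terminus, and the spin column removes free dye. Each attachment replaces a positive charge with a bulky group, so we should ask whether an 18 kDa protein still behaves normally afterwards.

To mislead us, the label would have to block a binding surface on much of the protein or create a new affinity for the substrate. We have about 55 nmol of protein in an ordinary labelling reaction, which typically gives roughly one to a few dyes per molecule, spread over different sites. The dye is also water-soluble, which limits stickiness. More usefully, our controls test activity: if labelled Sbp restores biofilm towards wild type, compared with the unsupplemented mutant, serious damage is unlikely. Rescue would not prove that every labelled molecule is normal, but we have no particular reason to expect the dye to create a threefold gradient.

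Next we ask what the numbers measure. Background and depth are already corrected, so 900 divided by 300 compares signal per unit of imaged volume. Turning that into a share of total protein would require the volumes of both regions. If the body were nine times as thick as the base, for example, the base would hold only a quarter of the Sbp despite being brighter.

We should therefore state a base-to-body mean intensity ratio of 3:1, or about threefold enrichment at the base. Given the expected rescue, this implies that Sbp concentrates at the interface between biofilm and surface while also occurring at lower concentration in the body, consistent with a role in anchoring the biofilm.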